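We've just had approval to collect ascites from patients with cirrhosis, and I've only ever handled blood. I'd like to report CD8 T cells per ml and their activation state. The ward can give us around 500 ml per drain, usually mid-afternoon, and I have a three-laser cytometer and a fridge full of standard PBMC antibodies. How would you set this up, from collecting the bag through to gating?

I'd stain fresh that afternoon, fix, and acquire next morning. Collect with heparin (10 U/ml), keep cool, mix well and record the volume.

Count before washing, using CD45/CD3/CD8 and counting beads in 100 to 200 µl of neat fluid, so processing losses don't distort cells per ml.

Spin 200 ml at 400 g for ten minutes, filter at 70 µm, and lyse red cells if bloody. Ficoll is usually unnecessary. Fc-block, stain a million cells and freeze the spare.

Gate time, singlets, live CD45+, lymphocytes, CD3+ and CD8+, keeping CD14 separate to identify macrophages. Ascitic CD8s can acquire CD14 and HLA-DR from myeloid cells, so dumping CD14 could lower both readouts. Their frequency is uncertain, so check yours with an FMO and report activation with and without them. Measure CD38/HLA-DR coexpression against FMOs, adding PD-1, CD69 and CD103, though CD69 may reflect residency here.

Run paired blood, and record the clinical neutrophil count, since 250/µl or more indicates peritonitis and warrants separate analysis.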